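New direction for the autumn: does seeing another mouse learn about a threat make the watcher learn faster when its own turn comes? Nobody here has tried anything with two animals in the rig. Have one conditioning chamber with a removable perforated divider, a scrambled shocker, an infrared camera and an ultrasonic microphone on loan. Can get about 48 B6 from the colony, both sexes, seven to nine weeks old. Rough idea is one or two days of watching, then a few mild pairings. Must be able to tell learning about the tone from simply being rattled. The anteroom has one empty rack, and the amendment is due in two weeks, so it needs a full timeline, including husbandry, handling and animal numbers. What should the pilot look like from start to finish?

I'd run two watching days, then weak conditioning, comparing observers of paired tones and shocks with observers of unpaired ones. Both groups see distress, so a paired advantage points to learning about the tone.

Use 30 observers, ten each for paired, unpaired and tone-only demonstrations, balanced by sex as closely as cages allow. Add 15 demonstrators, each serving two same-sex observers in separate sessions, and three mice for shock calibration. This will estimate effect size, but only detect large differences.

- On days 1 to 7 after approval, acclimate mice on the anteroom rack, provided it's approved for housing and sound-isolated, since overheard distress calls can teach fear. House trios of two observers and their demonstrator, using male littermates, with nesting material, unrestricted food and water, and a 12 hour light cycle.
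- On days 8 to 12, tunnel-handle daily, calibrate, and finish with two ten minute chamber habituations.
- On days 13 and 14, give five 30 second, 5 kHz, 75 dB tones, about two minutes apart. Paired demonstrators receive a one second, 0.6 mA shock at tone end, and unpaired ones midway between tones. Cover the observer's grid with plastic.
- On day 15, give each observer three pairings alone at 0.3 mA for one second. First-tone freezing measures what watching taught, and the subsequent rise measures learning speed.
- On day 16, test four tones with changed walls, floor and odor, then euthanize by your approved method.

Keep observers with their cagemates before and between sessions, separating them only briefly for procedures. Isolating them to heighten social interest can backfire, because in B6J, isolation starting just a day before watching may weaken their own later conditioning. This is less certain for same-sex adult groups, so flag any mouse you have to separate and check whether it learns less.

With one chamber, stagger three balanced cohorts. Hold shocked demonstrators separately for an hour after sessions, clean between pairs, and avoid cage changes during testing. Score blind, including pre-tone freezing to reveal general sensitization, and treat ultrasound as exploratory, since the caller is hard to identify.

In the amendment, list group housing, 20 shocks per shocked demonstrator, daily checks, and endpoints of injury or 15% weight loss. Request 0.2 to 0.4 mA for observers, so you can adjust if controls freeze too much or too little.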